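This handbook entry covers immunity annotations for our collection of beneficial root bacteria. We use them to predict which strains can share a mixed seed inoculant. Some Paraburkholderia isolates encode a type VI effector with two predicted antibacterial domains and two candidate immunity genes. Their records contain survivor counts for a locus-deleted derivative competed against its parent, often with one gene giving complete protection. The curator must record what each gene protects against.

1. Leave the apparently spare gene unassigned and add a second prey species. Kin can resist a delivered domain without its immunity protein, hiding both. Evidence for this covers very few effectors, so test each locus.
2. Express each domain in laboratory E. coli, directing cell-wall enzymes to the periplasm. Toxicity beyond a secretion-domain control shows susceptibility, though not delivery.
3. Identify and delete all the attacker's antibacterial effectors, keeping immunity and structural genes. Otherwise, their killing of foreign prey masks yours. Confirm that secretion of the tube protein Hcp persists and killing matches a secretion-deficient mutant.
4. Restore an empty vector, the full effector, or each truncation with its whole secretion domain. Verify secretion and full-effector killing so that negatives are interpretable.
5. Give both prey species neither, either, or both immunity genes to separate their effects. Start competitions at 4:1, attacker to prey, for four hours on agar.
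6. Compare log counts within each species, since baselines differ. Record a pair when only one gene blocks a truncation, and note which prey revealed it.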